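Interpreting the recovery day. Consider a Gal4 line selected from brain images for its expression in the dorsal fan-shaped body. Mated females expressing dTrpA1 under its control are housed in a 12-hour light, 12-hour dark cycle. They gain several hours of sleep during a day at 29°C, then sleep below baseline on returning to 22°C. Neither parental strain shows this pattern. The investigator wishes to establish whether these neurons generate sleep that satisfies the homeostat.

A rise followed by a fall need not be cause and consequence. Drivers chosen for their brain pattern often express in the ventral nerve cord as well, and the fall may depend on cord cells that contribute little to the rise. Parental strains lack activation in both places, so they cannot expose this. The first follow-up is therefore to remove cord expression with tsh-Gal80.

1. Prepare driver > dTrpA1 flies with and without tsh-Gal80, together with driver-only and effector-only controls in both conditions.
2. Using a GFP reporter and fixed microscope settings, compare brains and cords with and without Gal80. Proceed only if cord labelling is lost and fan-shaped body labelling is retained. Targets that express tsh are unsuitable.
3. Record all six genotypes concurrently through a 22°C baseline, 24 hours at 29°C and at least one complete recovery day. Use mated females and the same light cycle, since sex and lighting can alter the phenotypes.
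4. Calculate, once for activation and once for recovery, effect = (experimental sleep − its baseline) − (control sleep − its baseline). Test the difference between the effects with and without Gal80, rather than comparing their significance.

Retained induction with no subsequent fall means that brain neurons promote sleep, whereas the fall requires tsh-expressing cells and should not be termed homeostatic rebound. This reading requires comparable induction, since less induced sleep could also yield a smaller true rebound. Retention of both phases leaves homeostasis open. Loss of both means that neither can be assigned to the brain target alone.

Survival under Gal80 does not single out the fan-shaped body. That requires testing drivers with the same off-target expression but without the target. Video and arousal measurements remain necessary to identify the inactivity as sleep. The dissociation has limited support and has not been confirmed by activating cord neurons alone, so each driver needs its own test.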